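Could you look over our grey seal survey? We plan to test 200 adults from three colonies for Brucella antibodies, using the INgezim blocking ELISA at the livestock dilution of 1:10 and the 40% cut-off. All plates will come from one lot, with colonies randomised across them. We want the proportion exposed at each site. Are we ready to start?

Plate differences shouldn't masquerade as colony differences, given your single lot and randomised layout. I would pause instead over using farm-animal settings on a species they weren't chosen for. An inhibition test will return a number for any serum, but it treats every obstacle to binding as antibody, and species can differ in how much obstruction their serum normally causes.

If seal serum hinders the kit's antibody by itself, you will overstate exposure at all three colonies. Dolphin serum does give false positives, probably from nonspecific or cross-reactive blocking, in nearly a quarter of uninfected animals at 1:5 and several percent at 1:10. For dolphins, 1:20 provisionally removes these while keeping confirmed cases, and 1:40 is too dilute to catch them all.

I can't assume either the fault or the fix holds for seals, so titrate before you survey. Gather sera from culture-confirmed seals, plus dozens from seals under human care with no wild contact, no suggestive clinical history and previous negative tests. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40, and plot percent inhibition. Discard any dilution at which a known negative crosses 40%. Of the rest, adopt the one that finds the most infected seals, and check it on independent reference sera if you can.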